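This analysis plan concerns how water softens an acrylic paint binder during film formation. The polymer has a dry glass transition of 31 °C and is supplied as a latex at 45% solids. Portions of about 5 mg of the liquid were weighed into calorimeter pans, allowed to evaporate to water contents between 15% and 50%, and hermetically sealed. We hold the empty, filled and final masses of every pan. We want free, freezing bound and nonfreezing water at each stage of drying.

Bound water is underestimated when an already dried film is given water and scanned promptly, probably because the water has not had time to get inside. Such films need about a week of immersion. Our samples began as liquid latex, so the particles have been in contact with water since they were made. We will scan the pans as prepared. Immersion would destroy the drying states we want to measure.

1. We will calculate dry polymer mass as the initial latex mass multiplied by 0.45. Total water is the sample mass at sealing minus that value.

2. Each pan will be heated, cooled and heated between −60 and 60 °C at 5 °C/min to homogenize its contents. The next cooling scan will be quantified, because free and freezing bound water melt together on heating.

3. We will reweigh the pans and exclude any that have leaked.

4. We will integrate the sharp free-water exotherm near −20 °C and the bound-water signal between about −40 and −50 °C, including both parts if it is split.

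5. Each heat will be divided by 334 J/g to give a water mass. The report will state that this convention inflates total bound water, since water freezing at −20 °C releases only about 290 J/g.

6. Total bound water will be calculated as total water minus free water. Nonfreezing water will be total bound water minus freezing bound water.

7. All amounts will be divided by dry polymer mass and plotted against water content at sealing. Colder bound-water peaks will be taken to suggest relatively smaller domains, without assigning absolute sizes.

Our conclusions will apply to water leaving a drying latex. Water entering a finished coating is distributed differently and lies outside this plan.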